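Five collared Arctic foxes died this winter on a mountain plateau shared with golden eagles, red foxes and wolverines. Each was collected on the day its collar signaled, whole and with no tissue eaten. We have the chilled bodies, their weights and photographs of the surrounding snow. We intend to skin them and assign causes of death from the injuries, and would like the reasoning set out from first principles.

Start with how the evidence forms. When a tooth or talon enters a living fox, circulating blood leaks into the surrounding tissue. The same injury after death produces little or no hemorrhage. Bleeding therefore ties a wound to life, while its shape points to the attacker.

For an examiner to see such a wound, the tissue must still be there. Eagles and corvids can strip a fox within hours, so counting only wounds that bled tends to miss eagle kills among heavily eaten remains. In those cases, feathers retained in the mouth, presumably from biting back, may be the only clue left.

These five foxes have lost no tissue. Any killing wounds remain available for inspection, so the planned necropsy is the right approach.

1. Photograph each body and make the usual external examination.
2. Swab any wound margins for DNA before cutting, since skinning can spread contamination.
3. Skin the whole animal and inspect the underside of the hide, because fur conceals small holes. Include the throat, nape and shoulders.
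4. Record the position, depth and spacing of every puncture, and whether hemorrhage surrounds it.
5. Assign eagle predation where talon wounds bled, even if the skull is intact. Paired canine marks with crushing and hemorrhage indicate a mammal.
6. Open the body cavities, look for internal injury and disease, and assess fat reserves. Good reserves argue against starvation but do not prove predation.
7. Compare each finding with the tracks and any signs of struggle in the photographs.

It follows that a fox with no injuries after full skinning and internal examination is unlikely to have been killed by a predator. Pursue other causes for that animal, and record it as undetermined if none emerges.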